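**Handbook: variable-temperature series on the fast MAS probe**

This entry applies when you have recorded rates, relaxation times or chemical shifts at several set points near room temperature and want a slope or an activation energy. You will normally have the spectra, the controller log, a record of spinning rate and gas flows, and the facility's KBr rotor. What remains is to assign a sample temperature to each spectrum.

1. Reproduce your spinning and flows at three or more set points, because heating depends on them.
2. Measure both ⁷⁹Br T1 and shift (−0.025 ppm/K, drift-corrected, anchored at a known temperature under slow spinning). They can disagree by about 10 K, and T1 can exaggerate spans by half while matching the controller.
3. Settle the scale with sealed neat methanol: T = 409.0 − 36.54Δ − 21.85Δ², where Δ is the peak separation in ppm (180–330 K).
4. Adopt methanol if another span agrees within 1–2 K. Otherwise, report slopes on every scale. Laboratories' findings differ, so check your probe.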